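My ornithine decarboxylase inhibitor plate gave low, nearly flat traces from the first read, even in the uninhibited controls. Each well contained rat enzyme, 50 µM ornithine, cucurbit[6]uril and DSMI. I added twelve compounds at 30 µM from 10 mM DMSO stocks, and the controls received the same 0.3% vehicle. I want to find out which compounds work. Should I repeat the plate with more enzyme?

More enzyme will not help. DMSO displaces DSMI from cucurbit[6]uril, halving fluorescence near 0.056%, so your 0.3% leaves about a sixth, controls included. Aim for 0.005% or less at detection, and confirm this provisional limit with a solvent titration. Either remake the stocks in water, or run reporter-free reactions, dilute timed samples at least 60-fold into the reporter and read promptly. Use matched putrescine standards to confirm that the diluted product is detectable. Without enzyme, vehicle and compound wells should nearly equal solvent-free wells in brightness and in their response to putrescine.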